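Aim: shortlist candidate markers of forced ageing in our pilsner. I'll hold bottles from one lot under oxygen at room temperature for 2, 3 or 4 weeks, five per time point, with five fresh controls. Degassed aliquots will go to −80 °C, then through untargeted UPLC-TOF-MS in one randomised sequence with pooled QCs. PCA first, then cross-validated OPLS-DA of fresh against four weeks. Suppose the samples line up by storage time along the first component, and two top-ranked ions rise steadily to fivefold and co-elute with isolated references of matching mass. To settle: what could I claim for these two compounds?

The first question is whether analytical or bottle variation could produce this pattern. A single randomised sequence removes between-run differences and uncouples drift from storage time, while pooled QCs reveal how much drift remains. Such variation is typically in the rough range of 10 to 30%, far short of fivefold. One lot and five bottles per point also make an odd bottle an implausible explanation for a steady rise, and a few weeks' difference at −80 °C should contribute little.

OPLS-DA can overfit a comparison of five bottles against five. Here, however, the time ordering already appears in unsupervised PCA, and the two- and three-week samples, which were outside that model, follow the same trend.

Identity is the remaining consideration. Matching mass and retention against isolated references is strong evidence, although a co-eluting isomer is possible. Matching MS/MS spectra would strengthen the assignments.

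Both compounds can therefore be claimed as candidate markers of forced ageing in this pilsner, identified by mass and co-elution with references, with signals rising steadily to fivefold over four weeks under oxygen at room temperature. That meets the shortlisting aim. Oxygen dependence, a role in stale flavour, and performance in other lots or normal storage are follow-up questions.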